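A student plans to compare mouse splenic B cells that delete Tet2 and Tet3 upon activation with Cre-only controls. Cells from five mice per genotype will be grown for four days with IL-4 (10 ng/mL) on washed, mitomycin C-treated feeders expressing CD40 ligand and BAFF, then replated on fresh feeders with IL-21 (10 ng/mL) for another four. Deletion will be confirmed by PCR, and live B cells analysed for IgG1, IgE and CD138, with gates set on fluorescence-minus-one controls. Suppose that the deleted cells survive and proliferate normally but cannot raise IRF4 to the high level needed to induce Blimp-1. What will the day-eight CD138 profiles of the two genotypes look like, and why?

The Cre-only cultures will contain a distinct CD138-high plasmablast population on day eight, probably some tens of percent of live B cells as a rough estimate. In the Tet2/Tet3-deleted cultures that population will be greatly reduced, and most cells will lie in the CD138-negative or low region. Any small positive remainder may include cells that escaped complete deletion.

During the first four days, CD40 ligand, BAFF and IL-4 drive expansion of germinal centre-like cells and switching to IgG1 and IgE. IL-21 then acts through STAT3, together with CD40 signalling, to promote plasma cell differentiation. That step depends on the amount of IRF4. Modest levels support activation and switching, whereas sustained high levels induce Prdm1, which encodes Blimp-1. Blimp-1 represses the Pax5 and Bcl6 programmes and establishes the secretory state marked by CD138. Control cells can cross this threshold, but the deleted cells cannot, so they remain activated B cells. Because they survive and divide normally, the missing population reflects a block in differentiation.

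Feeders supply unusually strong, continuous stimulation, which raises the question of whether the difference could be a product of the culture. For that to explain it, the feeders would have to create a requirement that plasma cells do not otherwise have. Both genotypes receive the same feeders and cytokines, and high IRF4 and Blimp-1 are also required for plasma cell formation in the animal. The culture will influence the exact percentages, but it offers no way around the block and does not change the prediction.

Across the five mice per genotype, she should therefore see consistently lower frequencies and numbers of CD138-high cells after deletion, including within the IgG1-positive and IgE-positive gates wherever there are enough cells to assess.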